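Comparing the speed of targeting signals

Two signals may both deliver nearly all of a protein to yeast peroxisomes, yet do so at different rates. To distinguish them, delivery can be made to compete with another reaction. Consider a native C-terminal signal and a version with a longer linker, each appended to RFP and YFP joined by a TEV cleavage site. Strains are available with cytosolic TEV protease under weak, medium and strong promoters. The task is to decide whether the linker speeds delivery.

Most people would first blot the lysates and count intact reporter as imported. This assumes that cleavage ends at the membrane. Peroxisomes, however, accept folded proteins with their partners, so bound protease can probably enter and continue cutting. That mechanism is inferred, but cleavage after import can conceal even a tenfold difference, however well samples are quenched.

Location is the better record. RFP released before import remains cytosolic, whereas RFP released afterward remains enclosed.

Image live cells confocally with fixed settings and no saturated pixels. Outline peroxisomes using YFP, which retains the signal. After background subtraction, divide mean peroxisomal RFP by mean cytosolic RFP to obtain B. Because brightness reflects concentration, convert it to an approximate imported fraction, f = Bv/(Bv + 1 − v). The peroxisomal volume share, v, is about 0.0085 in glucose-grown yeast, so spots ten times brighter than cytosol hold only about 8% of the RFP.

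Compare signals at one protease level that leaves both pools measurable. The larger f indicates faster import. Confirm that RFP is punctate without protease and diffuse without a signal.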